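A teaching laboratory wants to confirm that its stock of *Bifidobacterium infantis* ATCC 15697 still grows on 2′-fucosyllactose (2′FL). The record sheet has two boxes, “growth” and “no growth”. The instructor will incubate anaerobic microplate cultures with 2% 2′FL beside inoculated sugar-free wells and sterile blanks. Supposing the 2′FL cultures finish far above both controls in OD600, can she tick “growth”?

Start with what contributes to the reading. The plate and medium supply a background, which the sterile blanks measure. The inoculum and any growth on the base medium add to it, and the sugar-free cultures capture all of these together. It follows that:

OD gained on 2′FL = OD with 2′FL − OD of the sugar-free culture.

The size of this gain depends on the dose. For this strain in modified MRS, final OD is greatest at 0.4–0.8% 2′FL and can be lower by nearly half at 2%. Someone deciding between “moderate” and “strong” would therefore need a series from 0.2% to 2% to locate the peak.

Now consider the direction of that error. The best attainable gain is at least as large as the gain at 2%. If the latter is already clearly positive, finding a higher peak cannot reverse the finding. The instructor's sheet asks only whether growth occurs, so her single concentration answers it. With cultures well above both controls, she should tick “growth”.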